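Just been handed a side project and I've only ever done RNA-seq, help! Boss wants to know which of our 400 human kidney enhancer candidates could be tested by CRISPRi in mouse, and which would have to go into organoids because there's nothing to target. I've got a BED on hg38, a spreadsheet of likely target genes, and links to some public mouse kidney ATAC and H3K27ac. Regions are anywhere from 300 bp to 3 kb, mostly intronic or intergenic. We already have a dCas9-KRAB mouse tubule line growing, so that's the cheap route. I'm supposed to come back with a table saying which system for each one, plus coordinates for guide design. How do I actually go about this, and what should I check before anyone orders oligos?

Map each region to mouse, then check whether it is active there. First trim the candidates to 300 to 500 bp around their human ATAC summits (ENCODE has kidney data), or tile long regions lacking a summit. Run UCSC liftOver at minMatch 0.1, keeping unique hits that map back to the original locus. Use mm10 or mm39 to match the mouse data. Even at this setting, liftOver misses regions that other aligners find, so look up the failures in Ensembl's independently built EPO mammal alignment. Add those that align to mouse bases between the expected genes, converting coordinates to your mouse build if needed.

Next, overlap the hits with mouse ATAC and H3K27ac using bedtools intersect, and check that the target gene's Ensembl ortholog is nearby. Assign mapped, active regions to mouse, and those that are inactive or unmapped by both methods to organoids, recording which reason applies. Before giving up on an unmapped region, lift its flanks, since a mouse peak between them may be a diverged counterpart worth testing. Your table needs both sets of coordinates, mapping source, activity, target gene, system and reason.

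Before ordering, confirm that the targets are expressed in your line and organoids, and ideally run ATAC on the line, because cultured tubule cells differ considerably from kidney. Flag regions within 1 to 2 kb of a promoter, where KRAB can silence the gene directly, and confirm knockdown with a known promoter guide.

Design about five guides per summit in CRISPOR or GuideScan2, using the genome of the species you'll test, and include non-targeting controls. Pilot ten enhancers first.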